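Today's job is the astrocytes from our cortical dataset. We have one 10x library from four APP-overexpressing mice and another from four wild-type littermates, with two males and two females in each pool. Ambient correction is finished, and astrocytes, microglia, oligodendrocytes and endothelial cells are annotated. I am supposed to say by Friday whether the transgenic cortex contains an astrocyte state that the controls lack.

Genotype and library are the same variable here, so I should resist subsetting immediately. Cmss1 and Cdk8 look like respectable markers, yet they can be inflated across a whole library despite ambient correction. My usual filters would let them through.

I will first calculate transgenic-versus-control fold changes separately in all four cell types and collect genes with an absolute log2 change above 1 and a consistent sign. Miscellaneous hits go on my exclusion list, while something coherent, like interferon signaling, stays available for clustering.

Cmss1, Cdk8, Gm42418 and Malat1 also join the list once I have checked their symbols. So does App, which could sort cells by genotype alone. From 3,000 variable astrocyte genes, I will keep the best 2,000 unlisted ones for PCA, without deleting counts.

The case against those genes is only observational, so I will also cluster without the exclusions and compare loadings, markers and library makeup. A believable state should survive exclusion and contain both sexes. Friday's report must say that firm attribution to genotype needs replicate libraries.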